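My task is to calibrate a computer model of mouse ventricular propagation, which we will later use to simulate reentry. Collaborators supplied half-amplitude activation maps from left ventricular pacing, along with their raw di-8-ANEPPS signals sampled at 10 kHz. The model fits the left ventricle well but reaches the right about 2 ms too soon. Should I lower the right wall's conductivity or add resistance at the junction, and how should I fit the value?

Leave both parameters alone until you have checked the times you are fitting. Right ventricular optical upstrokes often contain a fast phase and then a slow one, probably because the septum is visible through the thin wall. The slow phase enlarges the signal and puts its half-amplitude crossing some 2 ms after local activation. Your model may already be right, and fitting that offset would build a false obstacle into every reentry simulation.

1. Confirm that the files have not been downsampled or heavily smoothed. The dye and original rate are suitable, whereas 250 Hz would leave only one or two samples per upstroke.
2. Sort the upstrokes into uniform, slow-then-fast and fast-then-slow shapes. Overlay these classes on your residuals. Fast-then-slow traces in the poorly fitted area point to artifact.
3. Generate new targets everywhere from the time of the maximum Savitzky–Golay derivative. Select the shortest window with a stable maximum, and check that it marks the initial fast phase. This step and the previous one matter most.
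4. Map half-amplitude minus derivative times, then recompute regional delays, velocities and residuals. Expect the artifact to shrink by about half, so a leftover mismatch near 1 ms does not justify a new parameter.
5. Ask your collaborators for unipolar electrograms recorded alongside the optics. Calculate error as the mean time of neighboring optical sites minus the time of the electrode's steepest downstroke. Group errors by region and shape, because pooling hides the bias. Uniform sites should be close to zero.

Do not simply subtract 2 ms from the right ventricle. Support for that figure is limited, and optics, wall thickness and activation sequence may alter it. Fit extra slowing only if the electrodes confirm it. Without them, report the fit against both sets of times and treat the mismatch at two-phase sites as unresolved.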